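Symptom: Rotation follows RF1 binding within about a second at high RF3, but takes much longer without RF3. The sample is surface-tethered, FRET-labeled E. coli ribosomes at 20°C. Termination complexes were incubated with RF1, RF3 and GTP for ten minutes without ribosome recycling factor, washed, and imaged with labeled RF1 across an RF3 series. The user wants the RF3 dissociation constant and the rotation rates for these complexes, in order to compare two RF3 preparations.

The usual first move is to fit the mean dwells to a simple RF3 saturation curve, and here that is correct.

An extra term is needed when ribosomes enter the measurement carrying peptidyl-tRNA. Their first rotation awaits a slow activation that RF3 cannot hurry, around 30 s at 20°C for very short peptides. This sample, however, spent ten minutes with release factors before imaging. Release and activation are over, every recorded arrival is a rebinding, and quick rotation is expected.

1. Measure each interval from RF1 arrival to rotation, and average at each RF3 concentration. Include zero and a saturating concentration.
2. Make sure the recording captures both extremes. Use about 10 frames per second for the short dwells. Without RF3, waits can average tens of seconds, so use movies of several minutes and dye lifetimes near 300 s.
3. Fit τ = (K + [RF3])/(k0·K + k3·[RF3]), where K is the dissociation constant, k0 is the unassisted rotation rate, and k3 is the rate with RF3 bound.
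4. Inspect the limits. The dwell at zero RF3 is 1/k0, and the plateau is 1/k3. As rough guides at 20°C, k0 is 0.03 to 0.08 per second and k3 is about 3 per second.
5. If labeled RF3 is available, verify k3 by timing from the visit that produces rotation, leaving out earlier unproductive visits.
6. Check that RF1 departs after rotation at roughly 0.8 to 1 per second.
7. Repeat with the second preparation at the same temperature, and compare K and k3. The two values of k0 should agree, because that rate involves no RF3.

Report the fitted constants as describing RF1 rebinding to post-termination ribosomes. The symptom reflects normal stimulation by RF3, and the data need no correction for activation.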